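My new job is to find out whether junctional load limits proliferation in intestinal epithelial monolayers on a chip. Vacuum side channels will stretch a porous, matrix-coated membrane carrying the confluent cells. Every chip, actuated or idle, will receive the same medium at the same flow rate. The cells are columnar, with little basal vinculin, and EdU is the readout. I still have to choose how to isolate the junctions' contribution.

Fluid shear is the usual objection to chips, but matched flow takes care of it. What bothers me is that I can't pull on the target without pulling on its anchorage. If both feed into the quantity I'm counting, with opposite signs, I'll see only what is left over.

The anchorage here is integrin binding to the coating, and its likely messenger is focal adhesion kinase (FAK). In squamous carcinoma monolayers, stretch can activate FAK with hardly any focal adhesions on view, and the resulting growth stimulus probably covers up junctional inhibition. So faint basal vinculin gives me no assurance. Comparing actuated with idle chips could understate a restraint or miss it altogether. I can only suspect this in gut cells: other labs' results are mixed, and loaded junctions might even stimulate these.

First I'll stain for FAK phospho-Tyr925 at the membrane plane, with and without actuation. If stretch doesn't activate FAK, I may not need a drug. If it does, I'll make the proliferation comparison with FAK inhibited, perfusing PF-573228 through both actuated and idle chips from two hours before stretch until fixation. I'll titrate from 10 µM on the chip itself, aiming to block the rise while keeping cells attached and cycling.

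My starting schedule will be six hours of held stretch plus two with EdU, with vehicle pairs alongside, repeated four times. To tie any uncovered decrease to junctions, I'll test whether α-catenin knockdown removes it while control knockdown doesn't, with the inhibitor flowing in both.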